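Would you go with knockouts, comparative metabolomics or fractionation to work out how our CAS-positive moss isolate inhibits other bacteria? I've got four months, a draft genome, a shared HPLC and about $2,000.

I would go with a targeted knockout to test which pathway is needed, backed by fractionation to identify the inhibitor. First check that iron matters, since many CAS-positive strains inhibit by other means.

- In the first two weeks, run antiSMASH and compare inhibition with and without 100 µM ferric chloride. Check antibiotic sensitivities and whether the isolate accepts a plasmid.
- If iron abolishes inhibition, spend the next two months deleting and complementing a core siderophore biosynthesis gene. Otherwise, target the best antibiotic cluster. Allow about $800, and remember that a second siderophore can mask a deletion.
- Use the remaining time to compare wild type and mutant by CAS assay, bioassay and HPLC, then test any peaks that disappear. Allow $400 for consumables and $500 for outsourced LC-MS, keeping the rest in reserve.
- Before naming the siderophore, test it purified at the levels your isolate makes, with and without iron, since both the deletion and added iron could also shut off a separate antimicrobial. If it inhibits weakly, or another low-iron medium gives siderophore without inhibition, assay the other fractions, including a 100% acetonitrile wash.

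Make fractionation the main approach if you have no transformants or exconjugants by week five, or no convincing cluster. It needs an active cell-free extract, so try making one early, then start with C18 cartridges to save HPLC time. Comparative metabolomics is best once you have a mutant and cheap MS access, since alone it yields mostly candidates.

Before designing primers, check whether your cluster is split across contigs. Long-read sequencing, typically $100 to $200, can save weeks.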